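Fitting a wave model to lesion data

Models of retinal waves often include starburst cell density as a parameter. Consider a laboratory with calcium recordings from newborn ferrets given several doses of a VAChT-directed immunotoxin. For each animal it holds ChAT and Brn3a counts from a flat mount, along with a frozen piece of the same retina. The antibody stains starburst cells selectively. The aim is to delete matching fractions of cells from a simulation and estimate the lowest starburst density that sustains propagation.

Neither ChAT nor Brn3a labels horizontal cells, so the simulation assumes their survival without evidence. An immunotoxin acts through uptake by living cells, and it can destroy as large a share of horizontal cells as of the cells its antibody stains. A fit would silently absorb any effect of that loss into the starburst threshold.

Before fitting, section the frozen tissue vertically at equivalent eccentricities. Label it for calretinin and count horizontal cells separately, identifying them by shape and by their position outermost in the inner nuclear layer. Inspect the remaining layers and measure thickness with DAPI. At every dose, express each class's depletion as 1 − (treated density / control density), with animals as replicates. Corroborate unexpected depletion with calbindin, which marks ferret A-type horizontal cells.

If both populations decline together, these data cannot separate their effects. Report a dose threshold for the treatment, and obtain the starburst threshold from a more selective perturbation. Evidence for this collateral loss is limited, and its influence on waves is unknown, so each preparation needs its own survey.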